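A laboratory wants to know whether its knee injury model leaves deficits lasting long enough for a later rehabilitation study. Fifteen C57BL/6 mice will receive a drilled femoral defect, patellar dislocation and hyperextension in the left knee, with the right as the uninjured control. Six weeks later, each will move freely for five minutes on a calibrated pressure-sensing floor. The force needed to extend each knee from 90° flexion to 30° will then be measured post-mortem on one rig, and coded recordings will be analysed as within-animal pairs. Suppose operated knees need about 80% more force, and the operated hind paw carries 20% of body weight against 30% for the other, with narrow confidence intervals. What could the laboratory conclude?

Besides injury, the two knees differ in side. Because the operated knee is always the left, any natural asymmetry or handedness in the rig would survive pairing. To explain these results, however, it would have to produce a 1.8-fold difference in force and a 40:60 split in hindlimb loading. Individual mice may favour a paw, but consistent population asymmetry on that scale is implausible. Freely moving mice also cross the floor in many directions, which averages out local sensor errors. A mounting bias might shift the force by several percent, roughly speaking, but could not also cause unloading in the living animal.

The right limb also differs from a normal limb because it takes some of the transferred load. This effect does not cancel, since weight removed from one paw and added to the other counts twice in the gap. If each hind paw would ordinarily carry about 25%, the operated paw has lost about five percentage points rather than ten. That affects how the size is described, but the compensation is itself evidence of impairment. Extra loading is also very unlikely to loosen the right knee enough to explain the force result, which would require its resistance to fall by about 44%.

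The laboratory can conclude that the procedure leaves substantial resistance to extension and reduced weight bearing on the operated side at six weeks, so the model provides measurable, persistent deficits for a rehabilitation study over that period. Both should be reported relative to the opposite limb and as effects of the whole operation. The measurements do not separate capsule from muscle, or pain from mechanical restriction, and they do not establish persistence beyond six weeks, but none of those limits undermines the conclusion.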